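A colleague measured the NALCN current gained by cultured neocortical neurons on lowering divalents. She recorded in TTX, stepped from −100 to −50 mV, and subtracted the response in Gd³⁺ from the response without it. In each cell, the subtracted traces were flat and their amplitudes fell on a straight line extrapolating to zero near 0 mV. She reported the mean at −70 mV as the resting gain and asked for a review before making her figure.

Her measurement at −70 mV is adequate. A direct reading becomes misleading when low divalents also recruit a voltage-dependent outward current that Gd³⁺ blocks. That current hides NALCN near rest, pulls the reversal of the difference current well below 0 mV, and can appear as an outward transient around −60 to −50 mV. One would then multiply the −100 mV difference by 0.7 to get a rough resting estimate, which could still be too low if NALCN loses conductance with hyperpolarization.

Here the difference current is linear through rest and points to NALCN's expected reversal, with no transient. Nothing indicates an opposing current, and extrapolating would simply reproduce the value she measured.

She should go ahead with [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)] at −70 mV for each neuron, and plot the individual values with their mean and confidence interval. The current–voltage plot belongs beside them. Her legend should describe a Gd³⁺-sensitive current consistent with NALCN, since definite identification requires knockout or knockdown.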